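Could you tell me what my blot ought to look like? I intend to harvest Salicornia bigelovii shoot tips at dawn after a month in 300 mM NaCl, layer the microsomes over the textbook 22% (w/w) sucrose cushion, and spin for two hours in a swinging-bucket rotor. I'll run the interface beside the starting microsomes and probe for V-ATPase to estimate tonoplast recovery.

Ask first where that textbook setting came from. A constant worked out on one kind of sample quietly treats every later sample as the same kind. In dual-energy CT, a body-size correction designed for iodine distorts calcium readings, because it adjusts them by as much as iodine would need.

Your cushion was designed for plants whose tonoplast is lighter than about 1.09 g/mL. Applied to heavier vesicles, it promises too much at the interface, while the missing material heads for the bottom of the tube.

Expect low recovery, even if the interface looks respectable per milligram of protein. The rule that tonoplast is lightest has exceptions, and in these shoots its density is estimated at 1.11–1.13 g/mL, equivalent to 26–31% sucrose. Locate the V-ATPase peak on a continuous 20–45% gradient (100,000 × g, about 14 hours, 4°C), measure its density and build your steps around it. If you can't calibrate yet, try collecting between 22–24% and 32–34% layers. Those steps are untested, so assay the upper band and pellet too before discarding anything.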